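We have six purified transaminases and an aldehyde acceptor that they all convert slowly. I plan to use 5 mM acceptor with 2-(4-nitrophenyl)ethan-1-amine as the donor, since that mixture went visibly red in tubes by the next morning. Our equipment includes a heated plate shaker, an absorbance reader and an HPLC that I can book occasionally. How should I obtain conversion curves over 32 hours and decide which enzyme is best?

Build the experiment around collecting the red product on the plate seal. It precipitates when deaminated donor reacts with unused donor, and normal upright shaking leaves a murky suspension that you cannot properly quantify. Shaking upside down lays it on the adhesive in a layer that transmits light.

In a clear 96-well plate, give each enzyme four 200 µL wells containing your acceptor, 0.15 mg/mL enzyme, 10 mM donor and 20 µM pyridoxal phosphate in 50 mM HEPES, pH 7.5. Add blanks without acceptor and standards with 0.1–1.0 mM pyruvate in its place.

Press optically clear adhesive PCR film firmly over every well and read the starting absorbance. Incubate inverted at 37 °C and 600 rpm, making sure the liquid reaches the film. Whenever a reading is due, set the plate upright, measure nine positions per well at 440 nm, average them, and put it back inverted. **Keep that same film attached for all 32 hours.** Opening, mixing and resealing would throw away the color collected so far.

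Allow about 24 hours for the standards to reach completion, and use your HPLC to confirm that the pyruvate is gone. Their fitted line gives:

Product (mM) = (blank-corrected absorbance − intercept) / slope

Conversion (%) = 100 × product / 5 mM

The quantitative range ends at 1.0 mM, just 20% conversion for you. To follow higher yields, use less liquid per area of film and recalibrate. Experience covers only one film type and up to 36 hours, so test yours for leaks and linearity, and watch the standards for drift if you extend the run.

Judge the enzymes on their entire curves, as an early leader may lose activity and finish behind. The color reflects donor consumed, so verify your preferred enzyme's yield by measuring the amine itself.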